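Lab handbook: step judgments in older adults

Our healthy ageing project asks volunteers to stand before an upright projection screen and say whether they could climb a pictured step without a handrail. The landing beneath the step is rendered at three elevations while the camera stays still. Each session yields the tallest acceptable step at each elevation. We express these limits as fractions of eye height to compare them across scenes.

1. Afterwards, keeping posture unchanged, average six settings of a line to apparent eye level per scene. Perceived level can miss the vanishing point and follow the landing upward, so subtracting landing elevation from camera height may mislead.
2. Calculate each volunteer's H = hD/d per scene to obtain scene units. Here h is screen distance from step base to mean setting, D is simulated step distance, and d is viewing distance.
3. Report step limits divided by both H and geometric height, because scaling to H remains unproven. Compare their stability across landings.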